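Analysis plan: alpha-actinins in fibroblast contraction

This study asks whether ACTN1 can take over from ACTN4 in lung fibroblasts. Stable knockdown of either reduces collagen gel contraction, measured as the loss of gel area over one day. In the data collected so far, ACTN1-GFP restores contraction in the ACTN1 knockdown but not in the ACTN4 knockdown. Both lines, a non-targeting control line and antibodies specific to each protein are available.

**Primary comparison.** The conclusion will rest on untagged ACTN1 in ACTN4-depleted cells. The existing data cannot decide the question, because GFP may leave ACTN1 able to do its own work yet unable to take on its paralog's. Full self-rescue in the same gel assay does not exclude this.

**Constructs and groups.** We will make shRNA-resistant, untagged ACTN1 and ACTN4, and sort cells on GFP driven by a second promoter in the vector. Each knockdown will receive marker alone, untagged ACTN1, untagged ACTN4 or ACTN1-GFP. Every independent experiment will include all groups and the non-targeting control.

**Expression.** Immunoblots will confirm depletion and compare construct levels. If the two forms of ACTN1 differ in abundance, we will match them before attributing any difference to the tag.

**Estimation.** Each rescue will be compared with both its marker-only knockdown and the non-targeting control. We will report differences with confidence intervals, treating the independent experiment as the unit. An interval compatible with both no recovery and substantial recovery will be inconclusive.

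**Decision rules.**

1. If untagged ACTN1 restores contraction after ACTN4 depletion, we will conclude that it can substitute at the measured level, even if the fusion fails.
2. If it fails despite adequate expression and self-rescue, and ACTN4 succeeds, we will report evidence for an ACTN4-specific function.
3. If it fails and any of those controls also fails, we will draw no conclusion about redundancy.

**Scope.** Replacement of ACTN1 by ACTN4, and any secondary readout, will be assessed independently. Evidence for tag-dependent failures is limited, and the two forms may well agree. Running them together will settle that for this system.

**Interim reporting.** Any earlier abstract will state that ACTN1-GFP corrected only its own knockdown, that the tag may restrict substitution, and that the native protein awaits testing.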